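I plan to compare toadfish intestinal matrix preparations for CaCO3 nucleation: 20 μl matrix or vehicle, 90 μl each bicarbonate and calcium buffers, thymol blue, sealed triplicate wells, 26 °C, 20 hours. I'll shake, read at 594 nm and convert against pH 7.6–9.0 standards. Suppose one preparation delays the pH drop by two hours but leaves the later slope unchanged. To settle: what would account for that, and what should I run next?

Precipitation releases protons, so the lag reflects the time needed to establish growing crystals, while the later slope mainly reflects their growth.

Mineral also scatters light, opposing the fall in thymol blue absorbance. Roughly, precipitating 1 mM calcium gives 20 μg of carbonate per well and might add hundredths to a tenth of an absorbance unit, against a dye change of perhaps a few tenths. That could bias calculated pH and rates. However, scattering develops alongside proton release. To fake the delay, it would have to cancel the dye change for two hours in one preparation and then leave the control slope intact, which is unlikely.

Calcium binding or buffering by matrix could also postpone the drop. At an illustrative 10 μg/ml, protein supplies roughly 20 μM acidic groups, against presumably millimolar calcium and bicarbonate. This is too little to alter the bulk solution, but ample to coat tiny nuclei. As mineral surface expands, that limited supply would be used up, allowing normal growth.

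The likeliest explanation is therefore delayed nucleation or arrest of the earliest crystals, with little effect on later growth. Next, run a matrix dilution series with and without carbonate seeds, matching starting pH and including the preparation's protein-free ultrafiltrate to cover extraction carryover. Add a 750 nm reading or dye-free wells to correct for scattering, and measure dissolved calcium during the lag. A dose-dependent delay in calcium loss that seeding abolishes would support nucleation inhibition, whereas slower seeded growth would indicate that the matrix also blocks crystal surfaces.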